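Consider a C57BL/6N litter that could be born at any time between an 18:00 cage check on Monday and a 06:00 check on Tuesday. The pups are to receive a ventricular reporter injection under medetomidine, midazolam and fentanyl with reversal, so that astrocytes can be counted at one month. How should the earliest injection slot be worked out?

A count at one month requires a surviving pup. Survival depends on age at anaesthesia: standard doses with reversal are always fatal before 48 hours, whereas pups treated at 48-72 hours recover. Waking cannot define the limit, because newborns rouse within minutes and die 12-24 hours later.

The youngest possible pup must therefore clear the threshold:

Earliest slot = latest possible birth time + 48 hours.

That gives Thursday at 06:00. By 18:00 the litter is 60-72 hours old, where early survival is best established. Inject on Thursday at 18:00.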